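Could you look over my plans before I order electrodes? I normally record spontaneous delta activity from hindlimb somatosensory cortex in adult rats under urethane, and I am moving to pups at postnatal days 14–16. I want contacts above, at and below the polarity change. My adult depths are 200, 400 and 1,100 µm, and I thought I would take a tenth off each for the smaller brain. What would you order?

I would plan on roughly 200, 850 and 1,550 µm, treating the outer two as anatomical estimates. Your scaled middle contact would record positive waves, and the deepest might be nearly flat.

Layer thickness is already adult-like, but middle-layer synaptic currents are immature, leaving a layer VI generator dominant. Pup waves therefore reverse gradually at about 750–900 µm (layers IV–V) and are most negative in VI. Your adults reverse near 400 µm and peak in V.

The evidence is limited, so check before ordering.

1. Record several pups with a linear probe spanning the cortex, referenced to a neck wire.
2. Align to the pia and plot mean squared 0.5–3 Hz voltage against depth.
3. Find the trough, confirm opposite signs across it, and use the median depth, noting the spread.
4. Verify layers from marked tracks, dividing histological depths by √(area after processing/area before).
5. If a profile is unclear, look for deep sinks in the current source density, the negative second derivative of voltage over depth.

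Expect weak signals and a broad minimum.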